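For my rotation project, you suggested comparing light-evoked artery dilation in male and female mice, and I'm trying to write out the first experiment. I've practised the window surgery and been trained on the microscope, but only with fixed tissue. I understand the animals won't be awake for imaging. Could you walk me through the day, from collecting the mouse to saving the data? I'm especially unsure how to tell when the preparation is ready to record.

The preparation is ready when physiology and resting diameter are stable and a test stimulus gives a repeatable dilation. I'm assuming visual stimulation and a healed window over visual cortex. Have an experienced colleague join you, and use your approved drug protocol.

1. Before collecting the mouse, start the microscope and heating pad, prepare drugs and test stimulus synchronisation. Shield the objective from stimulus light.

2. Record weight, sex and age, and check the animal's health and window.

3. Induce with 3 to 4% isoflurane, then use about 1.5% for setup. Apply a thin, clear eye lubricant, fix the head and maintain 37°C.

4. Inject about 50 µl of 2.5% 70 kDa fluorescent dextran intravenously.

5. Reduce isoflurane to about 1%, which usually delays but preserves dilation, whereas surgical levels dilate arteries and blunt responses. If your protocol includes chlorprothixene, ask to omit it, as it can suppress dilation even when neurons respond. These effects vary and may differ in visual cortex, so check your regimen at step 7. An alternative is subcutaneous medetomidine at 0.3 mg/kg, then 0.6 mg/kg/h, with isoflurane at 0.5% or less. Wait 20 to 30 minutes, monitoring breathing and oxygen saturation.

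6. Find arteries, which carry blood towards their branches and usually look straighter than veins. Image at 5 to 10 frames per second, with low power and no saturated pixels.

7. Check readiness. Look for regular breathing, no spontaneous movement and diameter drifting less than about 5% over ten minutes. Three test stimuli should each produce a dilation, often 5 to 10%, that returns to baseline. If arteries stay wide and still, check isoflurane and temperature, then the eye and window position.

8. Record 10 to 20 trials, each with 10 seconds of baseline, 5 to 10 seconds of flicker or gratings to the opposite eye and 45 seconds of recovery. Include blanks.

9. Stop the anaesthetics, give atipamezole if you used medetomidine and supervise warm recovery. Back up raw movies, stimulus times, settings and drug times.

Treat this first mouse as a pilot. Afterwards, interleave the sexes under the same regimen and log sedation depth, since different drug sensitivity could masquerade as a vascular difference.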